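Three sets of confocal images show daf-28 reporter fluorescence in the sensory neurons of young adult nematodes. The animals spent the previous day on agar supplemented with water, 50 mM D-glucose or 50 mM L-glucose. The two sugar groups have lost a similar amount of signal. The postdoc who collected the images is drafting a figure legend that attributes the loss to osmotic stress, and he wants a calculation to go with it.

Consider two ways these images could arise. In one, the neurons respond to dissolved particles of any kind, so equal concentrations of the sugars dim them equally. In the other, the neurons respond to a property both glucoses share, such as their reactivity as reducing sugars, and again they dim equally. Since the predictions coincide, no calculation on these three groups can justify the legend.

The explanations diverge only for a solute that matches the concentration without sharing that chemistry. Sorbitol should dim the neurons under the first and leave them bright under the second.

He must therefore repeat the experiment with 50 mM sorbitol alongside the original treatments. Adding and subtracting the sorbitol mean splits the ambiguous quantity:

L-glucose − water = (sorbitol − water) + (L-glucose − sorbitol).

Given additive effects and comparable osmotic loads, the first bracket is osmotic and the second is a glucose effect that needs no metabolism. Adding D-glucose minus L-glucose recovers the total response.

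Each term needs a confidence interval, and each sugar needs a direct comparison with sorbitol. The legend stands as drafted only if all three solutes act alike.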